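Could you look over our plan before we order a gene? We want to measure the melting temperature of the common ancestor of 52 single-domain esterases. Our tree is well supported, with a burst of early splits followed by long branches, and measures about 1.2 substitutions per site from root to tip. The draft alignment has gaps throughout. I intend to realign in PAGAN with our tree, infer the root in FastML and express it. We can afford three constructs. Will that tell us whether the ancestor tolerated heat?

In divergent, indel-rich proteins, homologous residues are easily split into separate columns, and the surplus columns can become residues the ancestor never had. This underalignment appears more harmful than merging too much. You could end up measuring the stability of a protein with invented loops.

Your tree is no safeguard. For unknown reasons, giving PAGAN the correct phylogeny can worsen the root even while improving shallower nodes. MAFFT's accurate modes tend to recover the root better.

1. Make your main alignment with L-INS-i: `mafft --localpair --maxiterate 1000`.
2. Make another with PRANK and your tree, since PRANK does benefit from it.
3. Run FastML on both, untrimmed, using your tree, marginal reconstruction and likelihood-based indel inference.
4. Before ordering, question any ancestor much longer than its counterpart or the living esterases.
5. Express both plausible ancestors, and claim heat tolerance only if both show it.

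This ranking rests on limited simulations. If the constructs disagree, simulate families on your tree and see which pipeline best recovers the known root.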